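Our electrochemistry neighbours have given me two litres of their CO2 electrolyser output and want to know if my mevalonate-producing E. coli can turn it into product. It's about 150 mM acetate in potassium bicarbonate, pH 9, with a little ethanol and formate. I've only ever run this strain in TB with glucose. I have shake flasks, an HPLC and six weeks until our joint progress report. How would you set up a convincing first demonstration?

I would grow the cells first, then use them washed and concentrated to convert the acetate in defined medium. This avoids slow growth on acetate and keeps TB from supplying the product's carbon.

In week one, measure the liquor's composition, bring it to pH 7 with HCl, let the CO2 escape, readjust and filter sterilise. Ask for the bicarbonate concentration, since potassium may dictate your dilution, and about dissolved catalyst metals.

Use weeks two and three to test a synthetic copy at 25, 50 and 100 mM acetate. Grow and induce as usual, replacing glucose with about 30 mM acetate for the last few hours. Wash twice and resuspend at OD 5 in minimal salts with 100 mM MOPS. Sample over 48 hours, correcting the pH as it rises.

In weeks four and five, run triplicates of real liquor, synthetic copy and a no-substrate control, which reveals production from carryover. Follow acetate, ethanol and formate, and acidify samples and standards to pH 2 to measure mevalonolactone. A few hundred mg/L above background would be a good result, and outsourced GC-MS of a 13C-acetate spiked flask would strengthen it.

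Keep week six for repeats. If only the real liquor fails, dilute further or treat it with chelating resin. If both fail, add one 0.9 g/L dose of aspartate plus B vitamins to every flask, controls included. This can start acetate use in some strains, though it may not help with mevalonate. You could also try 0.5 g/L yeast extract, but it can yield product without improving acetate conversion, so judge either supplement by the gain over its no-substrate control.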